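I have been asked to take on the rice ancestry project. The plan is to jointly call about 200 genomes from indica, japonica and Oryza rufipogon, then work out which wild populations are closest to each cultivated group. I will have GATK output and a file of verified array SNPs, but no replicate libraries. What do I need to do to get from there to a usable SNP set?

My first instinct is to feed the array file straight into variant quality score recalibration. But verification only tells me that those sites vary. The model learns from how they look in my reads, and some may look bad.

In tomato, something like a tenth of markers can fail hard filters, and training on the lot passes roughly 25% more SNPs than cleaning them and nudging up the prior. Among disputed SNPs, the cleaned recipe comes closer to a deep, hard-filtered benchmark in clustering and linkage disequilibrium (LD) decay, and it beats plain hard filtering too. That is known for a stretch of tomato chromosome. For rice, it gives me a starting recipe to test.

The main job, then, is to find the markers in my raw joint calls and throw out any with QD < 2, FS > 60, MQ < 40 or SOR > 3. What remains becomes training and truth, at a 95% prior, entered as 13. I will annotate with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff, then apply the model to the raw calls at the 99.9% tranche.

What might I lose? The excluded SNPs could well be false calls, but they could also be real O. rufipogon variants that map awkwardly, and those matter for ancestry. I need a parallel run on the whole marker file, with the prior and tranche unchanged so that only the cleaning differs. Without replicates, I will use LD to compare SNPs exclusive to that run against shared ones, matching on allele frequency and missingness.

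If there are many and they behave equally well, I will have a few validated, favouring divergent wild samples, and keep the extras if they prove real. If they are few or messier, I will estimate ancestry from the cleaned result. I will queue both runs together.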